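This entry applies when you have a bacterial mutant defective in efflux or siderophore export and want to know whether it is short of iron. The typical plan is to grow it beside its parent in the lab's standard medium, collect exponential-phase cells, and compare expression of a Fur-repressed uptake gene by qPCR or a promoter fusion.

1. Measure several Fur targets and *cpxP* in both strains, because one gene can mislead. In *Vibrio cholerae* lacking all six RND pumps in rich medium, the envelope stress regulator CpxR raises *hutA*, while *irgA*, *tonB1* and *vibF* show no clear change. Other mutants, species and media may differ, so use your own conditions.
2. Treat control cultures with dipyridyl, beginning at about 130 µM for one hour. This confirms that your targets can detect a shortage.
3. Test each elevated target in the parent, the mutant and a *cpxR* deletion of each. Loss of the rise shows Cpx dependence, and the parental deletion reveals any baseline shift.
4. Do not let an iron supplement decide. At 500 µM, iron turns off Cpx in the *V. cholerae* mutant, so *hutA* should fall under either explanation.
5. Act on the whole panel. If several targets rise together, investigate iron limitation. If one rises through CpxR while the rest respond only to chelator, record Cpx-dependent expression and retire that gene as your iron indicator.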